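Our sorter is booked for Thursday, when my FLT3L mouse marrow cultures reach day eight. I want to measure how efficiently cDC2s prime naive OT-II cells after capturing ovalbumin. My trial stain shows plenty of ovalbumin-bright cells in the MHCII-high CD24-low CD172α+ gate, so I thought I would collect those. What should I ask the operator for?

Ask for the CD115− CX3CR1− cells inside that gate, whatever their ovalbumin brightness. Roughly half the gate may be DC precursors bearing both markers. They soak up antigen but are poor primers, so collecting the brightest events would favour them and make cDC2s look ineffective.

Add both antibodies and keep the sample chilled to protect CD115. Include CD83 to collect mature (positive) and immature (negative) cDC2s separately, and save the precursors for comparison. Titrate each fraction against OT-II cells. The dimmer cDC2s should give you the stronger response.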